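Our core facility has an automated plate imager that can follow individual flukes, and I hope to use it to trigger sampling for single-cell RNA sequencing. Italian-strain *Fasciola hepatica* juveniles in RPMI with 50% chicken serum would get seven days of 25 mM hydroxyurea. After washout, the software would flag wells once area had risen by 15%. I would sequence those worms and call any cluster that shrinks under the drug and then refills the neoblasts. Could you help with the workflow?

Change the trigger first. These juveniles gain roughly a fifth in area within three days of washout while EdU-labelled nuclei are still sparse. Your imager could flag them correctly and send you worms whose proliferation has not recovered, and a refilling rule could then reject the true neoblast cluster.

Before booking the sequencer, set aside wells for 24-hour EdU pulses and for *nanos* and *ago-2* assays. Sample as treatment ends and on the third and seventh days afterwards, each time with untreated worms of that age. The later sample is exploratory, as waiting longer is not known to help. Use refilling to identify a cluster only if labelling and markers both come back.

For now, sequence worms kept with and without 50% chicken serum. Check that the fed group has more *nanos* and *ago-2* at four days and several times more labelled nuclei after a week in EdU. Serum-free worms retain some labelled cells, so don't expect the cluster to vanish. Take genes from the likeliest cluster, and call it neoblast only when they co-localise in situ with a 24-hour pulse.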